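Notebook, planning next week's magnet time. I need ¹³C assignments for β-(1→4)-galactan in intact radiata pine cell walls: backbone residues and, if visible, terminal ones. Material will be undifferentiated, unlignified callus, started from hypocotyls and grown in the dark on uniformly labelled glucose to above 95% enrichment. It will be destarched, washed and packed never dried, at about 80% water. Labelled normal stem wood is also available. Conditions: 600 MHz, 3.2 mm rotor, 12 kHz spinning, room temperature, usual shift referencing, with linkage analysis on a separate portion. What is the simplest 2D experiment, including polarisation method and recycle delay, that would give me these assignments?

The choice turns on how the galactan moves in this sample. Cross-polarisation with dipolar mixing suits cellulose and lignified wood because their rigidity preserves the couplings. In unlignified callus at 80% water, galactan should be present mainly as flexible side chains of rhamnogalacturonan I. Their motion averages those couplings, so cross-polarisation would underrepresent the residues I want, especially the ends. Direct polarisation with transfer through carbon J couplings should favour them.

Will there be enough galactan? In pine it is chiefly associated with compression wood, but callus makes pectin-rich primary walls, where it is an ordinary component. Normal stem wood would offer little of it against a large background of cellulose, mannan and lignin. Above 95% enrichment, almost every bonded carbon pair is useful, so even a modest amount with narrow lines should show in a wet 3.2 mm rotor. I will stay with callus.

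Direct excitation usually implies long waits, but those are needed for rigid carbons and quantitative intensities. Mobile sugar carbons typically relax in about a second, and I only need positions. A 2 s delay will recover most of their signal while usefully suppressing cellulose. The same mobility should let their coherences survive echo delays of a few milliseconds.

Overlap is the remaining question. Starch has been removed, and arabinan has distinct anomeric shifts. Following bonded pairs from C1 near 105 ppm to the substituted C4 near 78 ppm should identify the backbone, with no diagonal to obscure close neighbours in a double-quantum spectrum. Terminal galactose could also belong to xyloglucan or arabinogalactan, which limits how firmly I can attribute it, but the planned linkage analysis will indicate how plausible those sources are.

I will run a directly polarised ¹³C refocused J-INADEQUATE on the callus with a 2 s recycle delay. I am confident of getting the backbone, and less sure of the terminal residues, since long chains have few ends.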